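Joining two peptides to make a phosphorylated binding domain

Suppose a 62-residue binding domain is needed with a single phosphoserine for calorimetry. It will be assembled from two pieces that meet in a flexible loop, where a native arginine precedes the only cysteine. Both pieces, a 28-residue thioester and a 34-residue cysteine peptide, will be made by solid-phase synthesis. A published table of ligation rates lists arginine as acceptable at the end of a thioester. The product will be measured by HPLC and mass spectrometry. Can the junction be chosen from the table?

Yes. The choice depends on how the thioester is made.

Tables can mislead when the thioester comes from an Mxe GyrA intein fusion expressed in E. coli. In a long, flexible linker, a junction ending in Arg, Lys or Gln often loses about half of the fusion to cleavage before harvest. This is known from one multidomain protein, and results differ between labs, so anyone taking that route should test several junctions in their own construct, including one ending in Gly.

Here both pieces come from a synthesizer. With no intein and no host cell, that loss cannot occur. What matters is whether an arginine thioester reacts at a useful rate, which is the question a ligation table answers. Proceed with ordinary native chemical ligation.

1. Synthesize the thioester with its native arginine and the partner with a free N-terminal cysteine, installing the phosphoserine during assembly.
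2. Purify each peptide by reversed-phase HPLC and confirm its mass. Store both dry and cold to limit hydrolysis and oxidation.
3. Dissolve them together in a standard denaturing ligation buffer containing a thiol catalyst and a reducing agent. Check that the pH is near neutral afterward, since residual acid from purification can lower it.
4. Follow the reaction by HPLC and mass spectrometry until the limiting peptide is consumed or the product stops accumulating.
5. Purify the full-length chain and confirm that its mass includes the phosphate.
6. Fold the domain, check the fold by a suitable method such as circular dichroism, and dialyze it into the calorimetry buffer.

Changing the arginine to glycine would put an unnecessary mutation into a domain whose binding is to be measured. Accept the table's guidance and make the peptides with the native junction.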